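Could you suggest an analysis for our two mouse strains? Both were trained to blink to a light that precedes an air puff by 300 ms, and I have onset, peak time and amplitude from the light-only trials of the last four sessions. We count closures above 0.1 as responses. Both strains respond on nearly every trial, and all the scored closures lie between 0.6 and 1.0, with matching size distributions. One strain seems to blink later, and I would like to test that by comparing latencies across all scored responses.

Go ahead and compare latencies across all scored responses with stable baselines. Fit onset and peak separately, allowing for repeated trials from each animal:

`latency ~ strain + factor(session) + (1|mouse) + (1|mouse:session)`

This comparison can mislead when one group learns poorly. Small, randomly timed lid movements also cross 0.1, and they make up more of a weak learner's detections, shifting its mean latency and widening its spread. In that case, you would plot amplitude against latency and put each trial's amplitude in the main model.

Your smallest scored closure is at least 0.6, however, and the strains match in response size and frequency. There is no pool of small movements weighing on one strain, so amplitude adjustment should change little, and a moderately higher threshold would select exactly the same trials.

Report the strain differences in onset and peak with confidence intervals, alongside frequency and amplitude. For consistency of timing, compare each mouse's latency standard deviation divided by its mean. If the delay is well supported, read it as a real difference in timing.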